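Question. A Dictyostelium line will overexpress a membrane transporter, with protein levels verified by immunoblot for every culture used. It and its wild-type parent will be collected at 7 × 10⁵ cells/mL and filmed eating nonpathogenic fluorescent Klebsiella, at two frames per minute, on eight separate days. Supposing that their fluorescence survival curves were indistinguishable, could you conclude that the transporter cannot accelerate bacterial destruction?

Model answer. Failed expression is the obvious explanation, but the immunoblots exclude it. What matters is whether the comparator left any scope for doing better. An easy test gives good and excellent candidates the same mark, so a tie says little about their abilities.

At this density the parent destroys Klebsiella within 3–5 minutes. Matching curves would argue against a substantial defect, but could conceal a true acceleration. Dismissing the transporter would be unjustified.

To detect faster killing, the control must first be slowed. Growing amoebae to 2–5 × 10⁶/mL can raise the half-life to approximately 17 minutes, with uptake not obviously affected. Using the parent only, identify the lowest density at which median survival is 15–20 minutes and cells still move and feed normally. Repeat the eight experiments with both lines closely matched at that density, and compare the areas under their survival curves over 0–75 minutes.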